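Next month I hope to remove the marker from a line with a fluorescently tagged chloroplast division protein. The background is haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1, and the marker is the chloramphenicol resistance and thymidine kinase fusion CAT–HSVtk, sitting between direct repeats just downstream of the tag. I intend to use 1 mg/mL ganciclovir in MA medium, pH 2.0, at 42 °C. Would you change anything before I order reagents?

Ganciclovir is the conventional purchase, but even twice your dose hardly holds back Ha1 carrying CAT–HSVtk. Order 5-fluoro-2′-deoxyuridine and use it at 10 µg/mL, which kills the bulk of these marker-bearing cells in a week without killing wild type. Keep your medium and temperature, omit chloramphenicol, and start at an OD750 of 0.2. Don't discard the wells if they seem dead, as marker-free growth appears around week three. Then pick clones and take forward those in which PCR shows that the cassette is gone and your tag remains.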